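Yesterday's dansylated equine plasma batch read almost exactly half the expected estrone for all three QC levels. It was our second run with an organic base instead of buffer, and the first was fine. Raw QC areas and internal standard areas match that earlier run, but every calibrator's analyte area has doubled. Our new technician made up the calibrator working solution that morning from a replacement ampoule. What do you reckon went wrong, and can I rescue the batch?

The calibrator working solution was almost certainly twice its intended concentration. That doubles the slope and halves everything read against it. Unchanged QC and internal standard areas effectively clear the organic base, extraction and instrument, so the batch should be recoverable.

There are two likely explanations:

1. The replacement ampoule is twice the strength of the old one, or holds twice the mass, and the usual recipe was followed. Compare both labels and certificates, then update the dilution instructions if they differ.
2. The dilution went wrong, through a doubled aliquot, a half-size flask or a missed 1:1 step. Go through the worksheet with your technician and ask them to show you the pipettes and glassware they used. Having a second person check new preparations should prevent a repeat.

If the paperwork doesn't settle it, make a fresh dilution from the new stock. Dansylate it in triplicate alongside yesterday's working solution and the old one, or an independent standard, all at the same nominal concentration with internal standard. If only yesterday's solution reads double, it was the dilution. If both preparations from the new ampoule read double, it is the stock. Keep the suspect solution until this is done.

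Once you have established the true concentration, assign the corrected values to the calibrators and reprocess, recording the deviation. Use the documented or independently measured factor, since choosing one to make the QCs pass removes their value as a check. The QCs must then meet your usual limits, typically within 15%. Your lowest calibrator has also doubled, so samples below it will need repeating or reporting against the higher quantification limit.

If you can't confirm the factor, or your SOP forbids reassignment, prepare a fresh curve and run it with the stored sample and QC extracts, provided their stability is established and your procedures allow it. Otherwise, re-extract from retained plasma. Keep the extracts cold and dark meanwhile, as dansyl derivatives are light sensitive.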